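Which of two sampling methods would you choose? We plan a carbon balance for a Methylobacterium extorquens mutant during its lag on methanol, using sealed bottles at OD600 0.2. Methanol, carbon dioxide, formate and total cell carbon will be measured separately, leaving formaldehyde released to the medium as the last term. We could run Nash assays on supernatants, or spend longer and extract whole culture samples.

Whenever cells are spun out before an assay, I ask whether the conclusion concerns the part discarded. The liquid can't reveal whether cells are brimming with a compound or just losing it freely. A lagging mutant may release far more formaldehyde than wild type and still hold a normal amount, which is why diagnosing toxicity takes pellet lysates and viability measurements.

Your missing term, though, is the external pool itself, and that is exactly what Nash on supernatant is suited to measuring. Carbon inside the cells already has its own entry, so extracting them would add nothing you need.

Use the supernatants. Spin promptly, read against fresh standards prepared in your medium, and multiply the change in concentration by culture volume. Enter one mole of carbon for each mole of formaldehyde.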